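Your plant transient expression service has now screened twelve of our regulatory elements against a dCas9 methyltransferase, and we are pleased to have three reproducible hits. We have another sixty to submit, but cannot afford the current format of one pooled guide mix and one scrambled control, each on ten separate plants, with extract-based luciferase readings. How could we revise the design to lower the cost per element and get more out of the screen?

We'd move to a small, paired first screen, add a demethylase, and reserve full replication for the hits.

1. Put targeting and scrambled mixes on opposite halves of the same leaf, using two leaves on each of four plants. Pairing removes much of the plant variation and cuts twenty plants per comparison to four.
2. Fit two or three elements on each leaf as separated patches, rotating positions. Each still needs its own scrambled control, but sixty elements would take 80 to 120 plants per enzyme instead of 1,200.
3. Run the same targeting and scrambled guides with the demethylase dCas9-TET1. The leaf may methylate some reporters itself, leaving a methyltransferase little to add, so your nine negatives could include responsive elements. This doubles the patches but needs no new guides.
4. Read leaf discs in luciferin in white plates, or image whole leaves, to avoid extraction. A fluorescent reference can provide normalisation if needed.
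5. Include a known hit in every batch, and score changes in both directions, since methylation can also support activity. Keep weakly expressed elements, which may already be silenced.
6. Retest the best ten or so with extracts on eight fresh plants, adding the matching dead enzyme to distinguish editing from dCas9 obstruction. Include a central guide in each pool, as editing can be local. Split guide pools and measure methylation only for confirmed hits, treating negatives as inconclusive.

Before committing, we should resample your existing data to estimate how often four plants would recover your hits, then pilot both enzymes on all twelve elements to see what TET1 adds. If live readings prove too noisy, pooled discs in one extract per treatment per plant retain much of the saving. Cloning costs won't fall, so submit your strongest candidates first.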